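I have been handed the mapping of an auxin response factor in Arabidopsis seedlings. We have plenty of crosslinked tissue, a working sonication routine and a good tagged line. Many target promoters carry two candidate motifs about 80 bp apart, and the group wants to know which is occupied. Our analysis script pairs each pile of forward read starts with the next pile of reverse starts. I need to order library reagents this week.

That script assumes forward 5′ ends lie left of the protein and reverse ends lie right. Sonication breakpoints satisfy this because recovered fragments span the crosslink. On-bead Tn5 looks as though it would cut closer, but it puts both strands' ends on both sides and can favor long fragments, worsening resolution. I will order ligation reagents.

I will sonicate consistently short, immunoprecipitate, elute, reverse crosslinks and purify. Then I will end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR. I need to remove dimers without losing short inserts, then sequence paired-end.

Around strong, isolated motifs, I will plot each strand's ends in 200 bp and 2 kb windows, since narrow views hide shoulders. After measuring the lobe separation d, I will shift forward ends right and reverse ends left by d/2, smooth and take summits.

Summit-to-motif distances and replicate agreement will set my tolerance. If it exceeds 80 bp, I must report those promoters as unresolved.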